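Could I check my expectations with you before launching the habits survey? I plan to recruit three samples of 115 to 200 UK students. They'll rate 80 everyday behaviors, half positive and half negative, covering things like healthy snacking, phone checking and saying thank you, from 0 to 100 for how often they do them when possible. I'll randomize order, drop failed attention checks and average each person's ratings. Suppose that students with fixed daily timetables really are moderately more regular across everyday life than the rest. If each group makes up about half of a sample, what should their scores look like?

You should see two overlapping distributions, with the fixed-timetable students averaging moderately higher. If "moderately" means about half a standard deviation, I'd expect an observed gap of roughly 0.45 standard deviations.

I did wonder whether snacking, phone checking and thanking people have enough in common to make a useful average. But you have 80 items, so their individual quirks largely cancel. Even an average correlation between items of just 0.05 gives a reliability of about 0.8, and 0.10 gives about 0.9. Besides, you're supposing a difference that runs across everyday life, which is exactly what averaging preserves. That leaves only slight shrinkage of the standardized gap.

For a rough picture, if people's averages have a standard deviation of 10 points, the groups would sit four or five points apart. With equal groups, I'd estimate about two-thirds power at 115 students and nearly 90% at 200. So all three samples should usually point the same way, although a smaller one may miss significance, and the pooled difference should be clear.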